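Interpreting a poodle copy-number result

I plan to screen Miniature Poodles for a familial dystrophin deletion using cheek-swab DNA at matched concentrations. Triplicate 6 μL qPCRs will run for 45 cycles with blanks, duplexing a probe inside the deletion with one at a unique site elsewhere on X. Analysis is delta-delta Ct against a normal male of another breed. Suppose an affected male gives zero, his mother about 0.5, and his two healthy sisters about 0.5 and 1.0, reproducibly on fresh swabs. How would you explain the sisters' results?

I'll start with what the ratio measures. Both probes sit on X, so the normal male calibrator has one target copy per reference copy, which defines 1.0. A normal female has two of each and also gives 1.0. A carrier has one target copy and two reference copies, giving 0.5, while an affected male has no target and gives zero. The calibrator's sex therefore introduces no factor of two, as it would with an autosomal reference.

Could unequal amplification efficiencies make a normal sister look like a carrier? The difference between 1.0 and 0.5 is about one cycle. A constant offset between the assays cancels against the calibrator, leaving an error that grows with the difference in template input. At matched DNA concentrations, a female has twice the male's X dosage, only about one cycle's difference. Even with efficiencies of 90% and 100%, that would distort the ratio by roughly 5%. Variable bacterial DNA in the swabs could add a few cycles of mismatch, but a twofold error would take more than ten at those efficiencies. Agreement on fresh swabs, with the mother at her expected value, makes this explanation very unlikely.

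I also wonder about using another breed, since a variant under a primer or probe could weaken amplification. But a problem in the calibrator would rescale every dog together, and could not create the twofold difference between sisters. A separate variant silencing one sister's target allele is conceivable, but needlessly elaborate when her mother and brother already show the deletion segregating.

So I read the sister at 0.5 as a heterozygous carrier and the sister at 1.0 as a non-carrier. Each had a 50% chance of inheriting their mother's deleted X. The carrier's good health is expected, because her intact copy usually supplies enough dystrophin. If she were bred to a normal male, each son would have a 50% chance of being affected and each daughter a 50% chance of being a carrier.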